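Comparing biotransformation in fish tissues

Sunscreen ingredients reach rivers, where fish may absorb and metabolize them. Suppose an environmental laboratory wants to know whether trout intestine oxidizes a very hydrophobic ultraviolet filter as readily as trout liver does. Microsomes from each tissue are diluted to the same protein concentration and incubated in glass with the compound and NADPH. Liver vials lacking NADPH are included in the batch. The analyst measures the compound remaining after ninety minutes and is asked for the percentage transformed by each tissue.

Most analysts would begin by subtracting the loss in the liver control from both results. This assumes that the compound disappears equally from both preparations when no metabolism occurs. Yet such background losses can differ by tens of percentage points, even in glass at matched protein. The whole apparent intestinal turnover could come from the subtraction. The existing intestinal data support only a percentage recovered, with the fraction metabolized undetermined and no interim estimate.

A valid comparison takes six steps.

1. Give each tissue its own replicated incubations with and without NADPH. This matters more than any other step. Include a blank without microsomes.
2. Measure parent at time zero and at every sampling time. Compare it with the amount added to expose immediate losses. Limit contact with plastic and extract every vial identically, without assuming that an acetonitrile quench recovers everything.
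3. Within each tissue, calculate percent NADPH-dependent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call it unresolved if the difference lies within replicate scatter.
4. If background or scatter rivals depletion, rely on products measured against authentic standards. Check the substrate for those products as impurities. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. It is a lower bound, since products may be missed or adsorbed.
5. Sample early, and compare rates only while product accumulates linearly. One preparation may plateau well before the other.
6. Check that products roughly balance depletion. Report a large shortfall as unexplained loss, and state both measured and nominal concentrations.

The evidence for unequal backgrounds is limited, and surface adsorption is only a suspected cause. Comparing the two NADPH-free sets will show whether the difference arises in these tissues. Later runs may share a control only if those recoveries prove equal.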